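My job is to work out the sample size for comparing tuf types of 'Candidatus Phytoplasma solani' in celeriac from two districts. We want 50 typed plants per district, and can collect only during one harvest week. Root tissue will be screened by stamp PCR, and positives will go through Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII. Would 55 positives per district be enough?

That margin assumes that nearly everything detected will also be classified. Yet detection and classification are separate assays, and the second can have a much lower yield. Collecting extra restores the count, but it can't restore the proportions if the missing cases differ from the rest. Nor can it separate types that give an identical readout.

In beet taproots, this tuf PCR can fail for nearly half of stamp positives. If celeriac were similar, my 55 would become about 30, with no second harvest to fall back on. The cause is unknown, so I can only suspect that it carries over. Meanwhile, a district full of tuf-d would look just like one full of tuf-b by HpaII, and I could miss the very difference we want.

Before fixing the number, I'll pilot about twenty stamp-positive celeriac extracts. Those giving weak or absent bands will be rerun from the original DNA with fusAF1/tufBR1, followed by the semi-nested fusAF2/tufBR1 round, which brings coverage in beet close to complete. I'll budget separate HpaII (37°C) and TaiI (65°C) digests for every product, with references for each primer system. If combined recovery is nearly complete, 55 is reasonable. Otherwise I'll divide 50 by the fraction recovered, and collect somewhat more than that.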